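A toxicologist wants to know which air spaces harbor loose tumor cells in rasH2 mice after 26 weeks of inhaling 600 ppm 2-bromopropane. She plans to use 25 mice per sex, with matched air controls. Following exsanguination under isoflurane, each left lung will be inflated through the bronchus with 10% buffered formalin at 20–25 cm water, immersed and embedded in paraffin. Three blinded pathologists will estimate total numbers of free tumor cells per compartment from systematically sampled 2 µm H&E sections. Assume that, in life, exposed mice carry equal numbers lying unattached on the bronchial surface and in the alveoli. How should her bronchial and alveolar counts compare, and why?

I picture a tumor cell lying loose on the bronchial lining. During anesthesia and exsanguination, it probably stays roughly where it was. Then formalin arrives through the bronchus, flowing toward the periphery and filling the lung within seconds to a minute or so. The cell has only a thin surface film holding it, and fixation needs minutes or longer to secure anything. It can be carried downstream well before that happens.

An alveolar cell has a different experience. It is already at a dead end, and the incoming fluid tends to keep it there. The movement therefore has a direction, so I can't expect it to cancel. Does the modest pressure protect the bronchial cell? It limits overdistension, but still drives a lung's worth of liquid through the airways. Mucus may retain some cells, yet moving just a fifth would turn 50:50 into 40:60. Displacement on that scale or greater seems likely.

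I also wonder about cells dislodged from tumors during inflation. These could add to the free counts, depending on how friable the tumors are, but the imbalance arises without them. Air controls cannot correct it, since they may have few tumor cells to move.

I expect her alveolar count to exceed her bronchial count despite equality in life, because instillation washes bronchial cells distally. The exact ratio isn't predictable. To preserve their locations, she should fix by vascular perfusion with the lung held air-inflated, or use vapor fixation.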